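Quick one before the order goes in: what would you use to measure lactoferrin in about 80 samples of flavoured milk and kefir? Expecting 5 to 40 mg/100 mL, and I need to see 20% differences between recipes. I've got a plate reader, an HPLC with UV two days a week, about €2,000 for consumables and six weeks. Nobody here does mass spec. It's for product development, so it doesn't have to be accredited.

I'd use heparin affinity cleanup followed by HPLC with UV detection. Your range suits it, and typical precision of 5 to 10% will resolve 20% differences with about three independent samples per recipe, ideally from separate batches.

Order three or four reusable 1 mL heparin columns, bovine lactoferrin standard, low-binding filters and tubes, and a 300 Å C4 column with a guard if you lack one. Add urea, EDTA and Tween 20 if they aren't on the shelf. That should fit within €2,000, but check the quotes. Ask for some of the lactoferrin ingredient used in the recipes for spiking.

As a starting method, dilute 5 g of sample to 25 mL with 0.2 M phosphate at pH 8, checking that the kefir ends up at pH 7 or above. Centrifuge cold at about 10,000 g for 20 minutes and load 10 mL of the layer beneath the fat at 1 mL/min. Wash with 10 mL of buffer and elute with phosphate containing 1 M NaCl to a measured 3 mL. Inject 50 µL, run roughly 25 to 60% acetonitrile with 0.1% TFA, and read at 280 nm against standards from 10 to 300 µg/mL.

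Spend the first week on spike recoveries in each product type, including kefir and your most awkward flavour, aiming for 80 to 110%. Cocoa, pectin and carrageenan can all hold back lactoferrin, and unequal recovery could look like a recipe difference. If it is low, pool two or three extractions, then try pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, which together aid release and capture. Results vary between labs and products, so recheck your spikes, and use standard addition where recovery stays poor. Prepare eluates on the days without HPLC access. At 20 samples a day plus standards and a control, you need four instrument days for a single pass, leaving room for replicates.

A bovine lactoferrin ELISA is the fallback if cleanup fails or you lose HPLC time. It needs less preparation, but large dilutions and plate variation make 20% harder to see, and you would need about three plates. The heparin method measures essentially undenatured lactoferrin, so record each recipe's heat treatment and sample the kefirs at the same age.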